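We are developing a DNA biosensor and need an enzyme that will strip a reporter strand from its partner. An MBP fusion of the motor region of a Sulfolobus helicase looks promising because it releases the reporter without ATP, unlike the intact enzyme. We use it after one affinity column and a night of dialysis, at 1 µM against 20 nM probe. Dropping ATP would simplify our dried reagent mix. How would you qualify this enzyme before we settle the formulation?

Keep ATP in the recipe until you know whether the fusion arrives already fueled. Shortened motors can apparently hold nucleotide through a column and overnight dialysis even when the intact enzyme does not. This rests on few proteins, but repeating your current preparation would simply reproduce any carryover.

1. Compare the two proteins' A260/A280, using dialysis buffer as the reference. A fusion reading near 1, against the usual 0.6, probably contains nucleotide or nucleic acid.

2. Reserve an aliquot and dialyze the rest through fresh changes until the ratio holds near 0.6. Look for nucleic acid if it remains elevated, and use SDS-PAGE to exclude protein loss or breakdown.

3. Run the decisive comparison by testing both portions at the same concentration, each with and without ATP.

If the further-dialyzed portion works only with ATP, co-purified nucleotide is the likely explanation and your mix should include ATP. If it fails either way, suspect damage and repeat the preparation. If it still works unaided, test a matching Walker A lysine-to-alanine mutant, inspect the probe on a gel for cleavage, and investigate melting by single-strand binding.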